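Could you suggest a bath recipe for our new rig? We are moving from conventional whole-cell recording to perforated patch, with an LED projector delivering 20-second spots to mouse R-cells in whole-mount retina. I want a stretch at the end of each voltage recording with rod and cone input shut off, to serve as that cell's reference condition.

The customary recipe is 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, but it spares some OFF input to R-cells, whichever way you patch them. Your reference would contain a sustained dip in voltage under the spot and, in some cells, a burst afterward. Quiet population spike recordings do not rule this out.

Put 1 μM ACET on top of that recipe to take away most of the remaining input. Since not every lab gets the same result, check the voltage on either side of the addition, and take your reference after ACET has washed in.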